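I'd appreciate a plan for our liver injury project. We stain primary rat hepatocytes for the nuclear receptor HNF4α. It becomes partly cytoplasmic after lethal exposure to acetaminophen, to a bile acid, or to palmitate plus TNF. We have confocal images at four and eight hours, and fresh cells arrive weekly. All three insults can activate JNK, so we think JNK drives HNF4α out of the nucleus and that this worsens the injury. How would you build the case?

Start by finding out which insults, if any, move HNF4α selectively. One might trigger regulated export while another lets many nuclear proteins escape, and the HNF4α images could be identical. Going straight to a JNK inhibitor would not resolve this, because protecting the cells could prevent either process.

1. Select a companion protein of similar size that is nuclear at rest. The paralog HNF4γ is a candidate if you can detect it specifically. If it is too scarce, or is likely to share the JNK regulation, use an unrelated soluble nuclear protein. Damaged nuclei can hold on to histones and lamins, so avoid those.

2. Stain both proteins under every insult. This deserves most of your effort, since selectivity with the bile acid cannot vouch for acetaminophen. Keep the hepatocyte preparation, staining method and schedule matched, and add earlier times when membranes are intact.

3. Measure integrated cytoplasmic (C) and nuclear (N) signals, remove background, and calculate C/(C+N) for each protein. Use the spread among untreated replicates to judge changes, then verify them with blots of the endogenous proteins in cell fractions.

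4. Draw three separate conclusions. Movement of HNF4α alone supports selectivity relative to the companion. Movement of both means release is not specific to HNF4α. Any condition lacking the companion stain should be labeled untested for specificity.

5. Pursue JNK where release is selective. Try palmitate and TNF individually if that mixture passes, and follow with inhibitors and knockdown.

6. Assess injury independently by depleting HNF4α under each insult and adding back a cytoplasm-restricted mutant. Include insults that release both proteins, as HNF4α could be active however it arrived.

This comparison has limited reach. It will not establish the extent or cause of any general release, so a claim of leaky nuclei needs a direct check with an inert nuclear reporter.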